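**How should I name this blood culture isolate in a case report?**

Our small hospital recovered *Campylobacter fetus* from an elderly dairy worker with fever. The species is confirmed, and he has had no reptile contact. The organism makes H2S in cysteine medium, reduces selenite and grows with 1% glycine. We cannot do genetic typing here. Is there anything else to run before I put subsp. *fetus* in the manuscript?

**Best answer:** Yes, find out how much glycine it tolerates. Subsp. *fetus* is likeliest in human blood, but every result you list also fits subsp. *venerealis* biovar intermedius, which can withstand 1.1%. Compare growth at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, using the same inoculum throughout. Write "presumptive subsp. *fetus*" only if there is definite growth beyond 1.1%, and list the concentrations in your methods. This threshold has had little validation, so borrow genotyped strains of both subspecies, including intermedius, and make sure that only *fetus* exceeds it.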